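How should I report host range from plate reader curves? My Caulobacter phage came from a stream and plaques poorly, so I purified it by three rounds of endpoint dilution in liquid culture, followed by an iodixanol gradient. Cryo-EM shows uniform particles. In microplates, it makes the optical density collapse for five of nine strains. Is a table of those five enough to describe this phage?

What stands out is that none of your purity checks reads DNA. Endpoint dilution, like plaque picking, assumes that phages separate independently, while gradients and imaging can miss lookalikes. Your curves could reflect two phages, although how often that happens is unknown.

Label the table "strains lysed by the stock." Sequence its nuclease-protected DNA deeply, assemble de novo and keep every viral contig. Claim one phage if one genome covers essentially all viral reads. Given several, run genome-specific PCR on fresh endpoint lysates. Grow and resequence any with a lone marker, or report co-occurrence if the markers never part.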